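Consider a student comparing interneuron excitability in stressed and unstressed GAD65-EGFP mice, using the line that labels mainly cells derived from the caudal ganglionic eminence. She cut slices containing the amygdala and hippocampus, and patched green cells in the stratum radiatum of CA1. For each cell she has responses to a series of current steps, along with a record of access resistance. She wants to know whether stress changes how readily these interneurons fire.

Begin by matching the recording site to what is known about the reporter, because this decides whether fluorescence can stand for cell class. In the basolateral amygdala, roughly a third of this line's green cells appear to be principal neurons. That estimate rests on limited staining evidence, but it means that work there requires a local check with an excitatory marker and separate identification of every cell. This student's electrodes were in CA1, where the line is selective for interneurons. She can accept her green cells as interneurons and follow the ordinary analysis.

First, apply the same quality criteria to both groups, preferably without knowing which animal received which treatment. Exclude recordings with an unstable baseline or unacceptable access resistance.

Second, extract the measurements. Calculate input resistance as the steady voltage change divided by the injected current, using small hyperpolarizing steps. Take rheobase as the smallest current that evokes a spike. Count the spikes at each depolarizing step to build a curve of firing against current.

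Third, compare the groups with a model that includes stress as a fixed effect and mouse as a random effect, since cells from one animal are not independent. For the firing curves, also account for repeated steps within each cell. A lower rheobase and more spikes at a given current indicate greater excitability.

Finally, report the differences with confidence intervals and the numbers of cells and mice. Describe the sample as EGFP-labeled interneurons of CA1 stratum radiatum, because the line marks only part of the interneuron population. She has no need to record extra cells to cover principal neuron losses or to adjust her averages by a fraction that belongs to another region.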